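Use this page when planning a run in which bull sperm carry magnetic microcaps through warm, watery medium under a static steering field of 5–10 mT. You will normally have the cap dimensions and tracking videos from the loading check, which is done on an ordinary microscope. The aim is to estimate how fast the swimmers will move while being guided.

1. Multiply field-free speed by 1.6 as a first estimate. The field increases distance per beat without changing frequency, probably because restraining head yaw alters the flagellar waveform. Drag models with a fixed beat miss most of this gain.
2. Film each cap design with and without the working field, and compare speed, frequency and their ratio. The factor has limited support, so your own measurement should replace it.
3. Toggle the field on one swimmer and watch empty caps. A reversible gain without drift points to swimming rather than magnetic pulling.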